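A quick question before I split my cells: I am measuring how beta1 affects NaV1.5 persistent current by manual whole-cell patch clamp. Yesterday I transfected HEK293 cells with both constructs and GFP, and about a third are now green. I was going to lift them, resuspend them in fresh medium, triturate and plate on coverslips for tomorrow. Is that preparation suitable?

Yes, go ahead. Fresh medium and trituration are a particular concern in BeHAPe cells, where they promote blebs that can prevent gigaohm seals. That line calls for conditioned medium, fine mesh and short stays in bath solution. You are using HEK293 cells, which normally tolerate the routine you describe, and expressing beta1 gives no reason to change it. Resuspend in fresh medium, pipette just until the cells separate and plate them sparsely. Tomorrow, patch healthy, isolated green cells with your usual checks on seal quality, leak and access resistance.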